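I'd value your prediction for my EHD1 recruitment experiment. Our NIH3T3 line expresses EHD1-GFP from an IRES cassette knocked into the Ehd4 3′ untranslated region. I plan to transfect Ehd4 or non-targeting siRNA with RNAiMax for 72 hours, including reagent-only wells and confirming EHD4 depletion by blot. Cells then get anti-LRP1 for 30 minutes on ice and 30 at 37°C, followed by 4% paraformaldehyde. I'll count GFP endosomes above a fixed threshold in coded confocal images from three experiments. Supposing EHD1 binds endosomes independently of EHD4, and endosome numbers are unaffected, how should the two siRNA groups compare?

Your comparison assumes that both groups contain the same amount of EHD1-GFP, so that a fixed threshold misses the same fraction of endosomes in each. The position of your cassette breaks that assumption. An IRES in the Ehd4 3′ untranslated region gives two separate proteins, but both are translated from one mRNA. When the siRNA directs cleavage of that message, the fragments are degraded and the template for EHD1-GFP goes too. This is on-target silencing, so a second Ehd4 siRNA would do the same, while the non-targeting and reagent-only wells keep their full reporter supply.

The effect is likely to be large. A knockdown good enough to satisfy your EHD4 blot should cut reporter synthesis by a broadly similar fraction. Existing EHD1-GFP, or some translation from the cleaved downstream fragment, could soften the fall, but 72 hours of turnover and division in NIH3T3 cells should remove most of the starting protein, and uncapped fragments are usually short-lived. Endosomes will then be dimmer even with entirely normal binding, and many will drop below your threshold. Dividing by whole-cell fluorescence afterwards will not recover objects that were never detected.

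I therefore expect clearly fewer GFP-positive endosomes with Ehd4 siRNA than with non-targeting siRNA, even though recruitment is independent of EHD4. It would look just like a recruitment defect, with its size depending on knockdown depth and how close the endosomes sit to threshold. Blot your lysates for GFP to confirm the loss of reporter. To test recruitment, stain endogenous EHD1 in parental cells, or express EHD1-GFP from the Ehd1 locus or another independent transcript. Check that its total level is matched between groups, then measure its enrichment on endosomes identified by the internalised anti-LRP1. Under your supposition, that measurement should be about equal in the two groups.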